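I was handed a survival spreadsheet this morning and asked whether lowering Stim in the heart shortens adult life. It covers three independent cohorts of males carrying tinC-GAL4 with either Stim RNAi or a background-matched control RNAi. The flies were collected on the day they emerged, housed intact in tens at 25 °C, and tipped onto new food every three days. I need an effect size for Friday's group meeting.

These numbers come from counting bodies at each transfer, so they include every cause of death the cross introduces. I should ask whether this one introduces anything besides a weak heart.

With 4xhand-GAL4, it would. Stim knockdown under that driver spoils the wings, probably through hand expression in the wing hearts, and the flies may get mired in their food. The apparent loss of life can more than double. In that case I would request new cohorts with both wings removed from every genotype at eclosion.

These males carry tinC-GAL4, however, which spares the wings. That extra hazard is absent, and clipping would only add handling. The intact flies are the right comparison.

I will draw Kaplan–Meier curves with age counted from emergence, censor any escapees, and take the control median minus the knockdown median within each cohort. A log-rank test stratified by cohort will compare the curves. On Friday I will show all three differences and their spread, with no adjustment, and say plainly if the data are too variable to settle the question.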